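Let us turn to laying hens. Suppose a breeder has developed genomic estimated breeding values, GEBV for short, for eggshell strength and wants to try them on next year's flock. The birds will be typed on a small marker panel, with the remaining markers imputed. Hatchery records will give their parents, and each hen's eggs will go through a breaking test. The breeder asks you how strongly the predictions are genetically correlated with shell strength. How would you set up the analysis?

You will treat prediction and measurement as two traits, and you will be tempted to give the prediction no residual. After all, it is just a sum of marker effects, so shouldn't its heritability be 1? With flawless genotypes and a correct pedigree, that is what we expect. Yet in beef cattle with imputed genotypes and recorded pedigrees, estimates run from near 1 down to about 0.4. Those are cattle figures, and for hens you should take neither end for granted. Let the model estimate the GEBV residual variance.

First, choose genotyped birds that played no part in training, and remove any that do not match their recorded parents. Second, build the pedigree relationship matrix, going back at least three generations wherever you can. Third, pre-adjust shell strength for known effects such as age, and discard contemporary groups containing a single record.

Fourth, specify a mean for the GEBV, contemporary group for shell strength, and an additive animal effect for each. Fifth, and this is the step that matters most, run bivariate REML with both residual variances free, along with both additive variances and their covariance. You include a residual covariance only when some individuals have both records. Our hens do, so in it goes.

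What have those two extra parameters bought? You can now see variation in the GEBV that does not follow the pedigree. Whether you also get a truer estimate of accuracy remains unsettled.

Finally, divide the GEBV's additive variance by its total variance. Close to 1, with a small standard error, tells you a near-zero residual would have served. Clearly below 1 sends you to parentage, sample identity, imputation and relatedness before you announce a cause. Mistakes in the data might be responsible, but so might poorly connected families.

Hand the breeder two estimates from that one fit, the genetic correlation and the GEBV heritability, and put a standard error on each.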